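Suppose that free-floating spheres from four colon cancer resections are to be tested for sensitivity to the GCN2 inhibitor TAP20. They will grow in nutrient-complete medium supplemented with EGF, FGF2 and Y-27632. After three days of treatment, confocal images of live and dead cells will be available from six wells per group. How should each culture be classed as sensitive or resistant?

The usual test compares drug with vehicle in routine medium, but here it can make a sensitive culture look resistant. TAP20 kills the cores of such spheres without added starvation, and Y-27632 abolishes that killing. Replicates merely repeat the miss. The evidence covers few cultures and results differ between labs, so check each culture directly.

Grow spheres with and without Y-27632, seeding 3,000 cells per well in 96-well ultra-low-attachment plates. After three days, give each set vehicle or 5 µM TAP20 for 72 hours. Score core death against the matching vehicle. Compare the vehicles for viability, growth and compaction too, because withdrawal can stall growth and itself hide a response.

If neither set responds, check TP53, confirm in monolayers that TAP20 blocks starvation-induced ATF4, and include HCT116 spheroids without Y-27632. Glutamine restriction is only exploratory, since GCN2 inhibition can kill or protect starved cells.

Report two negatives with working controls as no killing at that dose and time. When killing appears only without Y-27632, report both conditions and do not class the culture as resistant.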